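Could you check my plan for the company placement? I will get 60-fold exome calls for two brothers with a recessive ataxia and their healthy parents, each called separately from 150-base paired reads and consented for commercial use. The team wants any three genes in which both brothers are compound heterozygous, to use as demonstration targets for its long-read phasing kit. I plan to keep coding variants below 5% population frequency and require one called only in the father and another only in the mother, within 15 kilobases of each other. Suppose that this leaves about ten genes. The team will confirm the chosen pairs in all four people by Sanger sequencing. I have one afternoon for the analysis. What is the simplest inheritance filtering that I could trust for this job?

The main weakness is that a variant called in only one parent may simply have been missed in the other, since separate variant files usually do not distinguish reference sequence from missing coverage.

At 60 reads, a true heterozygote should give about 60 × 0.5 = 30 alternate reads and is rarely missed. At a poorly covered site with five reads, the chance of seeing at most one is (1 + 5)/32, about 19%. However, these sites must also be called in both brothers, and coverage tends to be similar across exomes captured alike, so badly covered sites are largely excluded already. Sanger sequencing of all four people will expose any remaining parental miss.

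Could enough candidates fail to matter? With ten genes and three needed, 10 − 3 = 7 can be lost. An assumed failure rate of 10% leaves nine, and five times that rate still leaves five. Joint recalling would therefore be unlikely to change the outcome.

Could both variants lie on one chromosome? If each is truly present in only one parent, inheritance places them on opposite copies, barring an extraordinarily rare event in both brothers. The short reads need not span the pair. The 5% threshold would be loose for finding the ataxia gene, but demonstration targets need not cause disease, and overlooked genes cost nothing here.

The proposed filter is sufficient as it stands: both brothers heterozygous for the same two coding variants, one called only in the father and one only in the mother, within the stated frequency and distance limits. Send the three pairs with the best call quality for the planned Sanger confirmation. All three will probably confirm, and obtaining three valid targets from the ten is very likely.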